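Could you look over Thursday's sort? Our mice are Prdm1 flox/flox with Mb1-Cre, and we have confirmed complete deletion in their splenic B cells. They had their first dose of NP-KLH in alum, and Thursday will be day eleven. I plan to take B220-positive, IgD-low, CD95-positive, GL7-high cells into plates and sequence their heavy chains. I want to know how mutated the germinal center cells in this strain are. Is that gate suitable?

Yes, use it as planned. A strict GL7 gate causes trouble when you need cells that are turning up Blimp-1, because they appear to shed GL7 on the way to becoming plasma cells. Mutated, Blimp-1-bright cells then drop out of the sort. Prdm1 encodes Blimp-1, and you have confirmed its deletion, so your B cells cannot undergo that rise. There is no reason to extend the gate downward for them, and doing so could bring in unmutated activated cells.

On Thursday, select live singlets and apply your four markers, taking the whole GL7-high cluster. Deposit single cells directly into PCR plates, and give some wells to IgD-high follicular cells so that you can measure background error.

After sequencing, remove reads that are out of frame or contain premature stops. Using only bases with quality scores of 30 or more, divide germline mismatches by bases assessed and multiply by 100. Summarize those percentages mouse by mouse, and compare them with the follicular values.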